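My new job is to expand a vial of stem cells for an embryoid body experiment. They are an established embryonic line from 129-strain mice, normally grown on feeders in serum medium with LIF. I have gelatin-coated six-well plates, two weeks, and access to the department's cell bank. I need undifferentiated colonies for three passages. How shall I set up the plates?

My instinct is to reach for primary mouse embryonic fibroblasts, but that means choosing a living substrate by convention. Conventions can fail when moved to a new species or medium. Chicken blastoderm in FGF2 with WNT inhibitors, for instance, mostly differentiates on these fibroblasts and needs STO cells for efficient derivation.

Am I moving the convention anywhere? No, these are mouse embryonic stem cells in serum and LIF, the very system in which primary fibroblasts are long established. The chicken result gives me no reason to change.

I'll use the usual inactivated primary fibroblasts, plated on gelatin the day before thawing the stem cells. I'll change the medium daily and split every two to three days, with no feeder comparison needed.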